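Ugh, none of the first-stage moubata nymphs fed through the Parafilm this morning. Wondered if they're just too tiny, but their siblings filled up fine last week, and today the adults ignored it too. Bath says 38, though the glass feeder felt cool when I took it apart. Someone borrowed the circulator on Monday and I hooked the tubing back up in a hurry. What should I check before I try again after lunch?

Check that warm water is actually flowing through the feeder jacket. Cool glass after a hurried reconnection points strongly to a circulation fault, and heat is the main cue for these ticks. Size isn't the problem, given that the siblings fed and the adults refused too.

With the feeder reassembled, go through these in order:

- Make sure the hoses run from the pump outlet to the lower feeder port, and from the upper port back to the bath. Reversed connections can leave the jacket partly empty.
- Hold the return hose over the bath and look for a steady stream. If it dribbles, look for a kink, a closed clamp or a connector that isn't seated.
- See whether the borrower turned down the pump, closed the external loop or left a bypass fitted, and top up the water. The bath can read 38 with nothing leaving it.
- Tilt the feeder with the pump running to clear trapped air.

The glass should feel warm within a few minutes. Put water in the blood well, wait 10 to 15 minutes and measure just above the membrane, aiming for about 37°C. If flow is good but it's slightly cool, shorten the hoses or raise the bath a degree or two.

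For the retry, use a fresh aliquot of prewarmed blood and new Parafilm, stretched as thin as last week. Put a few hungry adults on first, in the dark. If they attach within about 15 minutes, go ahead with the nymphs and give them an hour. If they ignore a properly warm feeder, try another batch of blood, and rinse off anything the outside might have picked up from the borrowed equipment.

Should the pump be dead, a small aquarium pump in a warm bath will do, provided it's rated for that temperature. The nymphs can also comfortably wait several days in their humidity chamber. Once it's working, label both hoses and ports before anyone borrows it again.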